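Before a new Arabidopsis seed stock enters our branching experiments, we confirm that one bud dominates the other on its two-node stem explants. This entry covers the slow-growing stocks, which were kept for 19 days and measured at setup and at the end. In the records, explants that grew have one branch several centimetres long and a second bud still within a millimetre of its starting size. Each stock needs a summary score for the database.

1. Look at the smaller bud first, because it tells you whether final lengths are enough. They become ambiguous when both branches are substantial, since a suppressed bud may have caught up after the dominant one stopped. Here the smaller buds have barely changed since setup. No catch-up has happened, even over 19 days, so this score needs no repeat with daily measurements.
2. Set aside explants on which neither bud grew out, and enter the percentage that did grow. Two dormant buds of similar size would otherwise pass for evenly matched competitors.
3. For each remaining explant, divide the longer length by the total of both lengths. This is the relative growth index, which puts explants of different sizes on one scale from 0.5 to 1.
4. Enter the mean, spread and assay duration for each stock, so that later users can compare like with like.
5. Read values close to 1 as strong dominance and pass those stocks. One bud grew while the other stayed small throughout, which is what the check was meant to establish.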